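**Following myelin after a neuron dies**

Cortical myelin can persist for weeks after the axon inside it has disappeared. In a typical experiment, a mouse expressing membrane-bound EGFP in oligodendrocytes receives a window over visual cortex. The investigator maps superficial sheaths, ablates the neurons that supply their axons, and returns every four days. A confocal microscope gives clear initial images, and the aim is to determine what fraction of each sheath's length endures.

Acquire the whole series by two-photon excitation at 920 nm, choosing settings on sheaths already deprived of axons. Such sheaths can form bright islands connected by faint membrane. Confocal imaging may show only the islands, probably overstating loss. Trace islands and connections together, excluding only shortened ends and signal-free gaps exceeding roughly 1.5 µm. Percent remaining equals 100 × current length / initial length.

Support for this bias is qualitative. Gauge it by imaging with both modes in one session, using healthy sheaths as controls.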